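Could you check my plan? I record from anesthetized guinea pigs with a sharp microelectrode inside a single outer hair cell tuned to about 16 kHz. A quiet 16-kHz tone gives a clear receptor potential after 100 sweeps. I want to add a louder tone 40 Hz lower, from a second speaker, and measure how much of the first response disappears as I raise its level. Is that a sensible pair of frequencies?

Keep the tones 40 Hz apart and measure the suppression directly.

Close spacing causes trouble when an electrode sums many hair cells, as one on the round window does. The louder tone then acts at the quiet tone's traveling-wave peak, where neighboring cells respond at different phases and their currents largely cancel. Suppressing them changes the sum very little. Your electrode is inside one cell, whose own receptor potential dominates the recording, so that cancellation does not apply. Moving the louder tone up an octave would only shift its action basally, away from your cell.

Interleave sweeps of the quiet tone alone with sweeps of both tones. Use a window containing whole cycles of each, such as 100 ms. At every level of the louder tone, extract the complex amplitude V at 16 kHz and calculate the fraction lost as 1 − |V(both)|/|V(alone)|. Start with your usual 100 sweeps, adding more as the suppressed response approaches the noise. Finish by confirming that the resting potential and unsuppressed response have held steady.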